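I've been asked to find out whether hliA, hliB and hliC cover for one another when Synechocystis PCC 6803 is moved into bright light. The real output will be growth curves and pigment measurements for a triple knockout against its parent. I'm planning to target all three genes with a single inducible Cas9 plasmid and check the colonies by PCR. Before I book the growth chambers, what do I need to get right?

Those curves mean little if wild-type copies remain, because a surviving gene could hide the phenotype. So the strain comes first.

I could easily lose weeks by choosing Cas9 with a degradation tag to keep the background low. It's adequate for a simple edit in 6803, but with three targets it hardly ever edits any of them. The cells probably don't get enough Cas9 on induction to reach all their chromosome copies.

I'll leave Cas9 untagged and copy Ptrc together with all of its leader, followed by riboswitch B. The templates and weakly expressed guides will share the same RSF1010 plasmid. After selecting without theophylline, I'll plate fresh colonies on 0.25 mM and give them 10–14 days. Then each green candidate gets three PCRs, one per gene. How much of the plate dies won't settle anything.

Complete triples will be scarce even this way, and a second induction won't make them common, so I'm setting aside time for a large screen. I'll book the chambers when I hold a clone with no wild-type allele at any of the three loci.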